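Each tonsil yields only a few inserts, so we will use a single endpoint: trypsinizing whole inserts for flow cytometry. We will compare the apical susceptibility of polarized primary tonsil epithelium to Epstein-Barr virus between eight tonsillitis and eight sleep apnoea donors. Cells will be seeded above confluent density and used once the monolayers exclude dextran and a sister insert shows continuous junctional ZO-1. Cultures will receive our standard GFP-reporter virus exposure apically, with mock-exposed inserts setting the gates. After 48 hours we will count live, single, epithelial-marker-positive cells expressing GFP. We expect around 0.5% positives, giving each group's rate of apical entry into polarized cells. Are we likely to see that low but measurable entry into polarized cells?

Let's see what 0.5% amounts to. If an insert yields 100,000 cells, that's 500 positives, which is countable provided the mock background is well below that. The live, single and epithelial gates should deal with debris and stray B cells. So I can believe you'd detect real infected epithelial cells. But which ones would they be?

Suppose the insert is 6.5 mm across and the cells are 15 µm wide. The outermost ring alone is about 1% of the monolayer, and those cells meet plastic instead of neighbours, so their basolateral surfaces may be exposed. Seeding above confluence could also leave poorly polarized cells sitting on top. If such cells together made up 2% of the culture and a quarter became infected, you'd get your whole 0.5% with no entry into polarized cells at all.

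Would the quality checks exclude that? Dextran measures leak across the whole sheet, so it can miss a few small defects, and cells perched on a sealed layer cause no leak. Continuous ZO-1 on a sister insert shows that most cells form junctions, but your signal comes from one cell in two hundred. The exceptions would still be live and epithelial-marker-positive, and once you trypsinize, you lose where they sat.

That also affects the donor comparison. If cells from inflamed tonsils pile up or seal a little differently, that could look like a difference in apical susceptibility.

So you might well see 0.5%, but flow alone couldn't tell you it was entry into polarized cells, whose true rate could be near zero. With so few inserts, I'd make the single endpoint imaging instead. Fix the exposed and mock inserts intact at 48 hours, stain for ZO-1, nuclei and your epithelial marker, and scan the whole membrane, taking z-stacks at the GFP-positive cells. Then count positives within the intact, single-layered sheet separately from those at rims, gaps and piles.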